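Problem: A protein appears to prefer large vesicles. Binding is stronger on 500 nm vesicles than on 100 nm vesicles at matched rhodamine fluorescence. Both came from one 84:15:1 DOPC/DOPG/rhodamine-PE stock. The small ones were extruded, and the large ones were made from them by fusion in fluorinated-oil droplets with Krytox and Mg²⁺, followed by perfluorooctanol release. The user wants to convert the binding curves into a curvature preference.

Likely cause: The membranes differ in charge as well as size. Droplet processing retains DOPC and dye roughly a third as well as DOPG, so the large vesicles may carry around 35% DOPG. Matching fluorescence also puts about three times as much DOPG in their tubes. Either difference can mimic a curvature preference.

Remedy:

1. Analyze the large vesicles and their parent stock by LC-MS with internal standards.
2. Take each lipid's final-to-initial ratio of standardized signals, and divide by DOPG's ratio to obtain rᵢ.
3. Reformulate with starting fractions xᵢ = (tᵢ/rᵢ)/Σ(tⱼ/rⱼ), where tᵢ is the desired fraction. Expect to need about 5.5% DOPG to finish at 15%.
4. Prepare 4%, 6% and 9% versions, since this correction is an untested extrapolation from one formulation. Allow for fewer vesicles.
5. Choose the batch whose measured composition matches the small vesicles, and repeat the binding assay with lipid quantified by calibrated LC-MS.

Matching zeta potentials in the same buffer provide supporting evidence only, because leftover Krytox or Mg²⁺ can move the reading.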